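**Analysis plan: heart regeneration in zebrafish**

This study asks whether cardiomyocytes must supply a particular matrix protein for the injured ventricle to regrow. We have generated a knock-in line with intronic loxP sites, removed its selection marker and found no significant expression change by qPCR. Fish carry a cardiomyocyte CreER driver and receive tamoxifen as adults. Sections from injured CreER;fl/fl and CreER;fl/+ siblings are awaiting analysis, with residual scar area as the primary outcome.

Add Cre-negative fl/fl fish, and assess their protein and scarring before attributing any effect to cardiomyocytes. Intronic insertions can nearly abolish protein production despite marker removal and unremarkable qPCR. The existing groups cannot distinguish that lifelong, body-wide deficiency from induced deletion. Its frequency among zebrafish alleles is uncertain.

We will test homozygote recovery from Cre-free intercrosses against 25%, genotyping embryos if adults are lacking. Both fl/+ and fl/fl fish, with and without CreER, will receive identical tamoxifen treatment and injury. Adjacent sections collected early in repair will be stained for transcript and protein, with paralog cross-reactivity excluded. Known null traits will be scored in other organs.

Using mean scar areas, we will estimate the deletion effect as:

(CreER;fl/fl − Cre-negative fl/fl) − (CreER;fl/+ − Cre-negative fl/+)

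If Cre-negative homozygotes have normal protein and repair, excess scarring will support a requirement in the reporter-mapped lineage. Partial impairment will be reported as a hypomorphic background. If both homozygous groups are equally impaired, localization will await a better allele or cardiomyocyte-specific rescue.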